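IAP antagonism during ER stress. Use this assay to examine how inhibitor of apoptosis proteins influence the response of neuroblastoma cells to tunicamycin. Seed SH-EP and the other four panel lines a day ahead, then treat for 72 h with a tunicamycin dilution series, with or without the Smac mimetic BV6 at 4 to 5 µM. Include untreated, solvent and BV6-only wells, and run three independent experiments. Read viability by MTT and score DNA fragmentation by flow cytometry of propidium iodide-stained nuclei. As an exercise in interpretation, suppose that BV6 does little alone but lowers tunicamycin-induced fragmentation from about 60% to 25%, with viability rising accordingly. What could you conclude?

Protection by a compound designed to promote apoptosis raises the possibility of an off-target action. BV6 engages cIAP1 and cIAP2 at nanomolar concentrations, so 4 to 5 µM is roughly a hundredfold or more above that range and should also antagonize XIAP. This leaves room for weaker targets, but one would have to account for much of a 35-point rescue while doing little alone. IAP loss already offers a plausible route, because cIAPs regulate RIPK1 and NIK, and their removal can activate NF-κB and survival genes. They are degraded within minutes to hours, whereas tunicamycin kills over a day or more, leaving ample time for adaptation. An unrelated target is therefore the less likely explanation. Depletion of the drug by binding is also unlikely, since a millilitre contains several nanomoles against roughly picomoles of IAPs at most.

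A second concern is that less fragmentation might mean a switch to another form of death. That would require about a third of the cells to die without becoming sub-G1, and those cells would also stop reducing MTT. To mimic a rise in survival from roughly 40% to 75%, the remaining cells would need to nearly double their MTT reduction. The small effect of BV6 alone and the agreement between two different readouts make this improbable.

The result would show that BV6 protects the responding neuroblastoma lines from tunicamycin-induced apoptosis at 72 hours, cutting fragmentation by more than half. The likeliest reading is that IAP antagonism causes this protection, implying that IAP activity favours death under these conditions. A structurally different Smac mimetic and IAP knockdown would confirm the attribution and identify the proteins involved. The assay does not itself establish NF-κB involvement, long-term survival or protection against other ER stressors.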